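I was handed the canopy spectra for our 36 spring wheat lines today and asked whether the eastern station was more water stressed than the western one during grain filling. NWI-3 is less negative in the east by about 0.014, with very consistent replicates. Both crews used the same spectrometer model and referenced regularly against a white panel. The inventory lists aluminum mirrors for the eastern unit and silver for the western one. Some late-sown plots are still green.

Those mirrors change with the station, so I cannot yet separate location from instrument. White referencing may leave an offset, plausibly because silicon responds weakly at 970 nm, where stray light and residual dark signal then matter more. Since NWI-3 = (R970 − R880)/(R970 + R880), overestimating R970/R880 by 2% adds about 0.01, which is most of my gap. Consistent replicates would all share that error. The evidence is too sparse to supply a size or direction, so I need my own measurement.

1. I will record each unit's mirrors, grating, and processing settings.

2. Above all, I must get both units over the same plots at the same moment, while we still have green wheat. Height, field of view, panel, and smoothing must match. I need wet and dry canopies covering both stations' values.

3. Taking the western unit as my reference, I will calculate d = NWI(western unit) − NWI(eastern unit) for every plot and graph it against the pair's mean.

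4. If there is no trend, I will add mean d to all eastern data. Otherwise, I will fit a slope and intercept by Deming regression, because both instruments have error, and convert with that line.

5. I will reserve some plots, ideally read on another day, to confirm that corrected differences center on zero.

6. I will call the stations different only if the remaining gap exceeds the combined sampling and calibration uncertainty.

If the bias proves negligible, the original values stand. Any other index needs its own check.

If I cannot bring the units together, I will report that station and instrument are confounded and rank lines within each instrument and session. Centering by station would erase the very difference I was asked about. Deciding which was more stressed would then require leaf water potential, backed by stomatal conductance or grain carbon isotope discrimination.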